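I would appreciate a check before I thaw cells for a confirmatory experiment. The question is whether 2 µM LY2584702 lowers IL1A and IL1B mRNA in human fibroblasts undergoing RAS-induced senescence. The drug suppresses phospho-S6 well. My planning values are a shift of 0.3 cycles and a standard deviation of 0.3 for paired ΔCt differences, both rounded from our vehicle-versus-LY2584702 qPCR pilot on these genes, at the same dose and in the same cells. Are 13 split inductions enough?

Yes, 13 is reasonable. Plans like this go wrong when the expected effect is taken from S6K knockdown or mTOR inhibition, on the assumption that losing phospho-S6 guarantees a similar fall in cytokines. Your estimate comes from the compound itself, measured on the transcripts you will test, so you can use it as it stands.

For 80% power at two-sided α = 0.025 for each gene, the usual calculation is 9.5(s/δ)² + 3 pairs, where δ is the shift and s is the standard deviation of the differences. With both at 0.3, that comes to 12.5, which rounds up to 13. Pilot estimates are imprecise and cultures sometimes fail, so a few spares are sensible.

Divide each independent induction between vehicle and drug, and keep the pilot's dosing schedule and harvest day. Carry combined S6K1/2 knockdown and Torin1 as positive controls, and make the routine checks that LY2584702 reduces phospho-S6, spares phospho-4EBP1 and leaves the cells arrested. Analyze the paired ΔCt differences and report each gene's change with its confidence interval.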